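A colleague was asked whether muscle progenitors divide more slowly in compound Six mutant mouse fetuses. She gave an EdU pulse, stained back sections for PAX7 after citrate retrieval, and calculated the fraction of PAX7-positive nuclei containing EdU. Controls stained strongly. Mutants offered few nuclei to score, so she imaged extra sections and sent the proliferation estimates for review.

The denominator needs checking first. Six loss may reduce PAX7 per cell, so her fraction could describe only the brightest mutant progenitors. Extra sections and strong controls cannot remove that bias.

She should compare citrate, acetone and both on neighboring mutant sections, including no-primary slides. Acetone treatment takes 10 minutes at −20°C, plus 10 minutes of air-drying before blocking. Its benefit is only thinly documented, so she should verify that specific nuclei emerge and EdU detection survives. She can then restain both genotypes with the most sensitive treatment and recalculate.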